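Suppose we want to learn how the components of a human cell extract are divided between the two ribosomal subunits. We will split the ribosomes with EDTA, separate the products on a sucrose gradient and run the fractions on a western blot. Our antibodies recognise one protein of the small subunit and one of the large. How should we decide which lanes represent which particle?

A ribosomal protein does not always stay with its subunit after EDTA. In HeLa lysate given 30 mM EDTA, RPS10 is undetectable in the 40S peak and turns up among smaller complexes. RPLP0 partly separates from the 60S, at least on a size exclusion column. So a band tells you where that protein went, and you still have to find the particle.

Could you borrow the positions from an untreated gradient? They will be off, because dissociated subunits sediment more slowly than native ones.

Instead, run treated and untreated lysate side by side, and confirm that treatment removes the polysome and 80S peaks. Save everything, including the top, or a displaced protein will seem to have vanished. Extract RNA and protein, and map each gradient by absorbance and by 18S and 28S rRNA. Then blot the whole series beside input, checking for intact rRNA and full-length protein to exclude degradation.

We do not know how far this extends to other cells, buffers or small-subunit proteins. Label your lanes from the rRNA, and use an antibody as a marker only once its signal follows.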